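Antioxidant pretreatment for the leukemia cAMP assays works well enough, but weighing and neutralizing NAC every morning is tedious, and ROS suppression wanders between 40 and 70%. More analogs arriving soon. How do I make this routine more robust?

Make one neutralized batch of NAC and freeze single-use aliquots. For 0.5 M, stir 1.63 g into about 14 mL of water, bring it to pH 7.2 to 7.4 with roughly 2 mL of 5 M NaOH, adding the last part dropwise, and make up to 20 mL. Filter sterilize, fill small tubes with little headspace and store at -20 °C for up to a month. Thaw just before use and discard leftovers, because neutral NAC oxidizes in air. An Ellman's assay against fresh stock will tell you whether you can keep it longer.

The wandering suppression may owe as much to the assay as to the NAC. Fix cell density, serum lot, medium age and pretreatment time, with one hour a reasonable default. If you use DCFDA, load consistently, for example 5 µM for 30 minutes in serum-free buffer in the dark, and read at a fixed interval. Include unstained, vehicle and positive controls, such as 100 µM tert-butyl hydroperoxide, and calculate suppression within each run after subtracting background. Compare fresh and frozen NAC on three days: if they wander together, the cells or probe are responsible.

Titrate once at 1, 2.5, 5 and 10 mM and take the lowest dose that gives plateau suppression. Neutralization adds sodium, so include a matched NaCl control at the higher doses.

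As each analog arrives, run vehicle, NAC, analog and both without the damaging treatment, and measure viability and cell counts over the full assay duration. Keep the stocks separate, since millimolar thiol may react with some analogs. In B-cell precursor leukemia cells, avoid pairing NAC with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP. Each is tolerated alone, but with NAC they can trigger apoptosis, falsely suggesting that protection depends on ROS. Forskolin and 8-Br-cAMP are generally compatible.

If a pair misbehaves, change the scavenger, as lowering or washing out NAC may not be enough. Try 100 µM ascorbate for one hour, or 100 to 200 µM Trolox, and recheck both ROS suppression and viability with the analog. Trolox is also a good check on key results, since NAC does more than lower ROS.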